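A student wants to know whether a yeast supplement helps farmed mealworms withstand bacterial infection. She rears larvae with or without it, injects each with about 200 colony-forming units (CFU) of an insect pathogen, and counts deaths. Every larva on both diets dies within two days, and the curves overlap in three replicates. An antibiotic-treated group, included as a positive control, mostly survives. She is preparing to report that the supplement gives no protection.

**1. Do the replicates and the positive control justify her conclusion?**

No. The challenge killed every larva on the plain diet, so the assay may be saturated. A highly lethal bacterium can overwhelm a slightly better defended host on much the same schedule as an ordinary one, even from a few dozen cells. Replicates repeat that condition, and the antibiotic shows only that a very large benefit is detectable. So far she can write, "No difference was detected at this dose."

**2. How should she run the next experiment?**

The essential change is to lower the challenge until a few larvae on the plain diet live. She should reduce it in roughly threefold steps, such as 200, 70, 20 and 7 CFU, and find a dose that kills about 90–95%. She should then compare the diets at that dose and at one about threefold higher, with over 50 larvae per group.

Deaths come later at low doses, so observation must continue well beyond two days, until the curves level off. She should plate the inocula to confirm matching doses, because a small shortfall could imitate protection. At each dose, she should compare concurrent groups by log-rank test and report both time to death and final survival. The whole comparison should be repeated with independent cultures.

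**3. How should she interpret any survivors?**

First she should ask whether they received bacteria. With a Poisson mean of m cells, the uninfected fraction is exp(−m). This is below 0.01% at 10 CFU but about 5% at 3 CFU, enough to explain a few survivors.

With that excluded, protection at both doses suggests a larger benefit, and protection only at the lower dose suggests a smaller one. The reasoning comes from limited work on bacterial mutants in flies, so her two doses will also check whether it carries over to diet. Her conclusion will apply to injected infection only.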